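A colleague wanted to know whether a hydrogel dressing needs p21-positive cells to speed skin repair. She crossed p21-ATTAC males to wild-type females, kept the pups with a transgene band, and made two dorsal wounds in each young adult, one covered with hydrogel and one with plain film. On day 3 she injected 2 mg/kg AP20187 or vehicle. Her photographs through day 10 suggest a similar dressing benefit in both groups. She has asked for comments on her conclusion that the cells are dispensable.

The experiment is inconclusive, chiefly because the cells may never have been removed. Every carrier from a wild-type cross is heterozygous. A single 2 mg/kg dose can delay closure in homozygotes while leaving heterozygotes apparently unaffected, probably because one copy supplies too little caspase.

The injection was also late. Wound-edge cells make p21 from stored mRNA as soon as 90 minutes after injury, and their contribution seems largely over by day 3, even though they remain plentiful.

I would repeat the work as follows.

1. Type the breeders with a PCR that distinguishes the inserted locus from the empty one. A transgene band alone cannot separate one copy from two.
2. Intercross carriers and use homozygotes for both drug and vehicle. A quarter of the pups should qualify, so 20 mice require about 80 pups.
3. Inject shortly before wounding, keeping both dressings. Add drug-treated wild types to reveal effects of AP20187 itself. Repeat the original day 3 regimen in separate homozygotes, ideally beside heterozygotes, so that copy number and timing can be told apart.
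4. Photograph daily, divide each area by its day 0 value, and compare the dressing benefit between drug and vehicle over days 1–3. Measure epidermal tongue length in early sections too.
5. Stain additional wounds for p21 protein at about 24 hours, since the mRNA is present even in intact skin. Count dermis and epidermis separately, because surviving keratinocytes can mask dermal loss. Draw conclusions only about depleted populations.
6. Seek confirmation with the p21 inhibitor UC2288 at 10 mg/kg on days 0–2 versus days 3–5.

The evidence on copy number is thin, and results differ between laboratories. She should check that the drug depletes cells and slows closure under plain film before interpreting the hydrogel wounds.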